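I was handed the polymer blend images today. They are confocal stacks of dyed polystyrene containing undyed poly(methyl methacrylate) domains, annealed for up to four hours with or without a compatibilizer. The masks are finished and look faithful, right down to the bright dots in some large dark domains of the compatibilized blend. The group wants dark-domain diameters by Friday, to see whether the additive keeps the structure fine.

Those bright dots worry me, because they could be polystyrene droplets caught during coarsening. My distance transform would stop at each one, shrinking a domain by about half when the dot is central. I could end up crediting the additive for that, even with perfect masks.

I'll check which dots are fully isolated in 3D, merge those into the dark phase on copies, and size both blends again. I have only geometry to justify this, so I'll compare with edge-to-edge widths drawn by hand, ignoring the dots.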